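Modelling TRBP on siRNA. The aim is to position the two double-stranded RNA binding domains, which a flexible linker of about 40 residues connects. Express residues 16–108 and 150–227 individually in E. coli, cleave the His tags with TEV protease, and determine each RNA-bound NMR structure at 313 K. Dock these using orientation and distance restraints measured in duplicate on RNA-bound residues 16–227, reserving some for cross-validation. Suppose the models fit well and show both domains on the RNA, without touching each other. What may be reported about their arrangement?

The model uses the separate fragments for the structure of each domain and the linked protein for their placement. This would mislead if a domain adopted a different structure when joined to its partner. For that to happen, its fold would have to depend on the linker or on contacts with the other domain.

Neither is likely here. Double-stranded RNA binding domains are compact, independently folding units of roughly 70 residues, and each fragment is long enough to contain one. A flexible linker of about 40 residues transmits little strain, and the models show no interface between the domains that separation could have destroyed. Both structures were also determined on RNA, so they already include the local adjustments that accompany binding. Finally, the docking restraints come from the linked protein itself. Substantially wrong building blocks would fit its orientation data poorly, especially the restraints withheld from the calculation. The good fit therefore supports using the fragment structures.

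The arrangement may be reported as an experimentally restrained, cross-validated model of residues 16–227 bound to this siRNA at 313 K. Give the relative orientation and separation of the domains and the part of the duplex each occupies, together with the spread across the ensemble and the agreement with the reserved restraints. Show the linker as flexible. The two domains bind the same duplex as separate modules, in the modelled positions, without direct contact between them.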